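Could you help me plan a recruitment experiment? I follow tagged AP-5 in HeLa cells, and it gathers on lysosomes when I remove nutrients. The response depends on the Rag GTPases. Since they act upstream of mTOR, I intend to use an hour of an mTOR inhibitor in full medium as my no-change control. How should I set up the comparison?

Use vehicle as your reference, and expect the inhibitor to pull AP-5 below it. Although the kinase acts downstream, inhibiting it leaves mTORC1 parked on lysosomes, where it may obstruct other Rag partners. Nutrient withdrawal dislodges it, and AP-5 rises.

Run vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin for an hour. Co-stain mTOR and LAMP1 to check that mTOR stays punctate with both drugs. Count AP-5 puncta with identical settings, keep cells scoring zero, and normalize to vehicle within each replicate. A drop would fit competition, though that mechanism remains unproven.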